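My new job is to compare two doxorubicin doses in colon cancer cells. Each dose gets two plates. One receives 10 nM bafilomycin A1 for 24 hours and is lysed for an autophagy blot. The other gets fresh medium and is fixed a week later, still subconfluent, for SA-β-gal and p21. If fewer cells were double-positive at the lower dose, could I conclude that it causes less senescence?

An inhibitor and a readout that depends on the inhibited machinery appear in one protocol, which makes me pause. Disable a step between the biology and the signal, and the signal misreports. Malaria screens may suffer this when toxic doses seemingly stop liver cells from clearing damaged parasites, which then count as survivors. Bafilomycin can nearly erase SA-β-gal staining a week after washout, probably by lasting lysosomal disruption, from cells that still look senescent.

For that, though, the stained cells must have met the inhibitor. Mine never will, as every exposed cell ends up in lysate. So I can take the result at face value. I'll stain both doses together, and if the difference holds across independent repeats, report a smaller senescent fraction at the lower dose.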